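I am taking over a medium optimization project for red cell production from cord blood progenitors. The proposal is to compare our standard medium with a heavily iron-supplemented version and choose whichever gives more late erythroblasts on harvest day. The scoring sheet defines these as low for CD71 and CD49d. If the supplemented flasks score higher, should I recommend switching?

That score would not be enough. It assumes that the markers track stage equally well in both media, and the very thing I am changing is iron supply.

The warning comes from ALAS2-mutant HUDEP-2 erythroblasts, which make too little heme and accumulate excess iron in supplemented medium. They carry less CD71 and CD49d than wild type, so they seem further along, while their stained slides contain a lower proportion of mature cells. Whether this extends to primary cells or to iron loading alone is not established. For my project, that means validating the markers before letting them choose a medium. I cannot treat CD49d as a second opinion on the transferrin receptor, since a single perturbation can affect both.

This is my procedure.

1. I will divide the same starting cells between the two media and culture them in parallel.
2. At harvest, I will take a flow sample and a slide sample from every flask.
3. I will stain the slides with May-Grünwald-Giemsa, assign erythroblasts to stages, and divide each count by the total scored. This is the essential addition, because it follows maturation without using either marker. Hemoglobin affects the color of the cytoplasm, so I will take the precaution of judging mainly by how condensed the nucleus is.
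4. To test the scoring sheet, I will sort cells from both media through a single narrow CD71/CD49d window, stain their DNA, and compare the sizes of their nuclei. If the sizes consistently differ, equal marker levels are not selecting equal nuclear maturity.
5. I will tabulate marker scores and stage counts together, stating the measurement behind every conclusion.

Should the two rankings agree, I will cite both in my recommendation. Should they conflict, I will show the team both and decline to recommend a switch on the marker score alone.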